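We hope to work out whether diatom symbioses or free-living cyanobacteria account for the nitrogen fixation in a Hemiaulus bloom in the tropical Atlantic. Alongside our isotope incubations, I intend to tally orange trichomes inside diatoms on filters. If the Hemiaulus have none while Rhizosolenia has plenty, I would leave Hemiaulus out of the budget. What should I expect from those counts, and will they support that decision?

Expect that some occupied hosts might look empty. Hemiaulus symbionts can fluoresce red and go unseen on filters even at nearly complete occupancy. That is known informally from North Pacific blooms, so it is a possibility to check in the Atlantic. Orange symbionts in Rhizosolenia won't exclude it.

While at sea, lightly squash live, apparently empty Hemiaulus on glass and separate the contents. Search for heterocyst-bearing trichomes of any colour with transmitted light and fluorescence optics that admit red. If they appear, keep Hemiaulus among your candidate sources. If not, report none detected and how many you opened.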